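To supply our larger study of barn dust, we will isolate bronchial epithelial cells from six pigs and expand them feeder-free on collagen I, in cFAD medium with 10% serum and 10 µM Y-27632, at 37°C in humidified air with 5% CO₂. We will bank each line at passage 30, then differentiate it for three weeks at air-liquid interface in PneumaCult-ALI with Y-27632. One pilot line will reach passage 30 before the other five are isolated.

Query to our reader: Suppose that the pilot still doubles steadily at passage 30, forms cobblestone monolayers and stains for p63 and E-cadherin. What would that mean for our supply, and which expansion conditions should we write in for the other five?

Your pilot would show that the cells divide and retain a basal epithelial identity. Your dust study needs them to build a barrier with ciliated and mucus-secreting cells, and that ability can disappear while everything you propose to score stays normal. Both p63 and E-cadherin are present in cells that will only form squamous layers, and thirty passages select for proliferation without ever selecting for differentiation.

Fibroblast overgrowth is largely excluded by the morphology and staining, and steady doubling argues against general senescence. Variation among pigs limits what one line predicts, but the larger danger is a shared culture condition that leaves all six lines plentiful and unable to ciliate. PneumaCult-ALI cannot be relied upon to restore potential lost during expansion.

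Which condition is worth changing? Collagen I is a reasonable substrate, and Y-27632 is probably what sustains feeder-free growth, so removing it would endanger the supply. Serum can encourage squamous change, but replacing the medium would mean rebuilding a system that grows your cells well. Oxygen is easier to overlook. Air seems natural for airway cells, yet basal cells normally sit beneath other cells and rarely divide. Months of forced proliferation in air, without feeders, may impose oxidative stress that erodes their potential while ROCK inhibition keeps them growing.

Lower oxygen should reduce that burden and tends to hold basal cells in an undifferentiated state. It also suppresses ciliation while applied, so it belongs only in expansion. Since it cannot guarantee protection for thirty passages, cells frozen early are your necessary reserve.

The result would establish cell numbers, leaving a substantial, unproven risk of poor mucociliary differentiation. Expand the other five at 2% oxygen and 5% CO₂, keeping collagen, cFAD, serum and Y-27632, and differentiate in normal incubator air. Also bank each line by passage 5. I am only moderately confident that low oxygen will help, but sure that growth and these markers cannot qualify your supply.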